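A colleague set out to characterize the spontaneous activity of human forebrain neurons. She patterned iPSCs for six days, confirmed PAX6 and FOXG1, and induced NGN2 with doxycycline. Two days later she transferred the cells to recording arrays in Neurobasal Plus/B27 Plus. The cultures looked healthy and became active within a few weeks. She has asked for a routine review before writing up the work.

What stands out is that the cells met Plus on the day of transfer. At that age it promotes posterior identity while leaving neurons able to fire, so neither the earlier staining nor the recordings establish what they became.

She should keep her patterning ahead of induction, but repeat the transfer using standard Neurobasal and B27 lacking vitamin A, bringing in Plus after one week. Lines may differ, so she should compare HOXA1, TBR1 and FOXG1 at two weeks in sister wells receiving immediate, delayed or no Plus before calling either culture forebrain.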